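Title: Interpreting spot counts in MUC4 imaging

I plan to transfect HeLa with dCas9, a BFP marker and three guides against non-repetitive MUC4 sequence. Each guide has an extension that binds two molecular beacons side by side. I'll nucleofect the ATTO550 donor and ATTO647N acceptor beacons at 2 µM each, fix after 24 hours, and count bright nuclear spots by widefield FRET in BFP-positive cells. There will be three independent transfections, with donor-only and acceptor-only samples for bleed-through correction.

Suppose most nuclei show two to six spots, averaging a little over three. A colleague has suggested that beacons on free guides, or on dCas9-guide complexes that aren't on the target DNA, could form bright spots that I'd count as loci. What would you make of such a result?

Let's compare what a locus and a stray complex can produce. A locus holds up to three FRET pairs within one diffraction-limited spot, while a free guide or complex holds one. Guides without dCas9 tend to degrade quickly, and unbound beacons are quenched and rarely close enough for FRET, even at the full 2 µM, where their average spacing is roughly 100 nm.

Fixation will immobilize stray complexes, so could they mimic loci? In a roughly 1 pL nucleus, 1 nM means about 600 molecules, or 0.3 per half-femtoliter widefield detection volume. At 10 nM, background matches the three pairs at a locus. Our contrast is therefore limited, but excess complexes should give haze or many flecks whose number rises steeply with expression. They would be unlikely to give consistently two to six distinct spots.

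To reproduce that count, we would need a few concentrated deposits. Nucleolar accumulation is possible, but nucleoli are micrometers across and recognizable. Small aggregates or plasmid transcription sites should vary widely with transfection load. By comparison, HeLa is roughly triploid, so we expect about three loci, rising toward six when replicated sisters resolve, with some lost to incomplete labeling or overlap.

We should read these spots as most likely MUC4 loci, with the colleague's mechanism contributing mainly background. A non-targeting guide carrying the same extension is a direct check and should give almost no comparable spots. The mean of just over three fits the expected copy number, although faint labeling means individual nuclei may be undercounted.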